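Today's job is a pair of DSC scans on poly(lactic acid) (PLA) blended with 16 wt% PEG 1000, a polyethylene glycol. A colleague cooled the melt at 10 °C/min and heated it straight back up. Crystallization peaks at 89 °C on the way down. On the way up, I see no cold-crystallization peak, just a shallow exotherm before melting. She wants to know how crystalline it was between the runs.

My first thought is α′, but what supports that? The peak temperature doesn't, because PEG can bring α formation below 100 °C. The exotherm only tells me that some α′ existed by the time the sample was hot. Up to about ten percentage points can creep in during heating without making a peak.

I will therefore label the runs separately, with α for cooling and α′ for later gains. Getting the first label wrong would raise her answer by nearly a third.

I need specific heat minus the liquid baseline, integrated from the melt and divided by the true PLA fraction, allowing for exuded PEG. That is H(T). Her answer, Xα, is the largest cooling value of H/Δhα, where Δhα = 45.7 + 0.74T − 0.0011T² J/g and T is in °C. The later gain is (H − XαΔhα)/(Δhα − 24.8), which I will list separately.

I will give her the calibration and flag the labels as assumptions. They have little direct structural support, and an X-ray pattern taken before reheating would test the crucial one.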